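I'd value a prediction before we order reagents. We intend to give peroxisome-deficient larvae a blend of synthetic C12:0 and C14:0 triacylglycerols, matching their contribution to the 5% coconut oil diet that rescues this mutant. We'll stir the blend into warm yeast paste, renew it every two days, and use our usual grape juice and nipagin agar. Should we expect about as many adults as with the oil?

Matching the dose only predicts a matching outcome if the two preparations get along equally well with everything else on the plate. Where a routine ingredient taxes an already failing system, a preparation's minor side effects may become enough to consume all the good it does.

The ingredient I have in mind is your nipagin. It can harm mitochondria, and those of your mutant are in poor shape to begin with. Synthetic fats of this kind can also lower the survival of healthy flies a little, so a combined burden is plausible, although unproven. On your plates I would expect the oil to rescue and the blend to do little or nothing, even if you have picked the right fats. The evidence comes from just one mutant, but such a failure could repeat very consistently and look just like poor uptake.

Order enough to try the blend with and without nipagin before you change its delivery or give up on it. Include unsupplemented and coconut oil groups on both agars, and healthy larvae throughout. Start with five freshly poured plates of 25 first-instar larvae for each combination, keeping a record of microbes. Masking should appear as a wider gap between blend and unsupplemented groups once nipagin is gone. Then compare the blend with the oil on that agar to see how much of the rescue it explains.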